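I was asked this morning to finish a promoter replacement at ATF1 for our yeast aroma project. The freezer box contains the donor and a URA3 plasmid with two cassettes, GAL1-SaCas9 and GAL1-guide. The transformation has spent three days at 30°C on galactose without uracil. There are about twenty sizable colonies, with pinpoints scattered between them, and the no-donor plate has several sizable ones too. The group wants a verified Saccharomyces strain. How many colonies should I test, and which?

The natural first move is to pick the twenty big ones today, on the theory that edited cells escape cutting and pull ahead. But I count two GAL1 promoters in this plasmid, and they can recombine. That probably removes part of the editing machinery and leaves URA3, letting unedited cells grow freely. Cells with intact plasmids are held back by nuclease expression and break repair, even if the replacement is harmless. The pinpoints are my better candidates.

First, I will return the plates to 30°C until day four or five, when the small colonies should be pickable. They need to be well separated, since crowding also makes colonies small. If they are packed together, I will repeat with sparser plating.

Next, I will pick twelve small ones and record their size before restreaking. I have no history for this vector, and the rule rests on only a few related plasmids, so I will genotype several large ones alongside them to see the gap for myself.

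Then I will run PCR with primers outside the donor arms and send only clean positives for sequencing. Size alone proves nothing.

The positive fraction among those twelve gives me an estimate of p. If I need to screen more, n = ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of at least one positive. Should p be 0.25, that means eleven colonies. If none is positive, the formula cannot give me a number.

I will not condemn the guide because of the big colonies on the no-donor plate, since recombined plasmids could explain those too.

Finally, I will remove the plasmid from a confirmed clone and compare its growth with the parent's. If it stays slow, I need to consider a petite mutation or harm from the edit before handing it over.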